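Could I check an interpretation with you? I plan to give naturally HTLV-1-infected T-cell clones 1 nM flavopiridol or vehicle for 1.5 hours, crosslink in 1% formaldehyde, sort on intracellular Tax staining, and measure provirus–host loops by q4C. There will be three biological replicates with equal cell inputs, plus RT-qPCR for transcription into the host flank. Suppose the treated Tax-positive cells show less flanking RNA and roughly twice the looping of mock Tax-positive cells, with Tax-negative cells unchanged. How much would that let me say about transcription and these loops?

The first thing I would consider is whether the drug changes which cells you sort. If blocking transcription depleted Tax, the treated positive gate could hold a different subset from the mock gate. But existing Tax mRNA continues to be translated, and the protein persists for hours, so 90 minutes should shift staining only slightly. To create a doubling by selection alone, the drug would have to remove at least half the positive cells, specifically those with few loops. That is unlikely, and the Tax-positive fraction and staining intensity from your sorts will show whether anything like it happened.

The dose also deserves a thought, since 1 nM is well below the concentrations usually used to shut down elongation globally. That would matter if nothing changed, but less flanking RNA would be direct evidence of an effect at this locus, provided your reference transcript is stable. You should describe it as reduced transcription, without implying a complete block.

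Finally, flavopiridol acts on CDK9 throughout the nucleus and could alter contacts indirectly. A general effect on chromatin or crosslinking large enough to double the signal should also appear in Tax-negative cells, and they are unchanged. An indirect effect confined to Tax-positive cells remains possible, but the short exposure and the fall in local RNA favour the simpler explanation.

You could therefore reasonably conclude that ongoing transcription in provirus-expressing cells suppresses provirus–host looping, and that inhibiting it roughly doubles contact frequency within 90 minutes. Because this is an intervention, it says more than a correlation between Tax and looping, and it suggests that the presence of Tax protein alone is insufficient to keep contacts low. It would not distinguish transcription within the provirus from transcription into the flank, or show that polymerase physically displaces cohesin or CTCF.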